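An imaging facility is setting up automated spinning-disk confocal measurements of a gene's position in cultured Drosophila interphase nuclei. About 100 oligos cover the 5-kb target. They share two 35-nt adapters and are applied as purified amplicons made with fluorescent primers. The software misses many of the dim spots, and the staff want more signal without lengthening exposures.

Co-denature the probe with four secondaries, comprising both adapter sequences and both reverse complements, each bearing the primer dye at both ends. Then hybridize everything together. The reason is independent of the microscope: two amplicon strands bind the locus, each displaying two adapters, giving four distinct docking sites. With n of these site types filled, the average strand carries at most 1 + 2n/2 dyes. The intuitive two secondaries allow three, whereas four allow five. Pairing among free secondaries should still leave a gain, but verify this in fly nuclei by comparing both mixes under fixed settings.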